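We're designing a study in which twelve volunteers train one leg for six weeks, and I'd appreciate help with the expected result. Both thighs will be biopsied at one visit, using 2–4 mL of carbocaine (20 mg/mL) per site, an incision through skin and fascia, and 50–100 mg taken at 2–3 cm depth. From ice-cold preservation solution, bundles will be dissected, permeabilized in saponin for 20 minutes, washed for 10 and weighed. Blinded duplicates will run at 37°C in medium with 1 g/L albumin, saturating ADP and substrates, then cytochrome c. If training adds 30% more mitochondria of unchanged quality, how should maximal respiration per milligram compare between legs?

Maximal respiration per milligram should be about 30% higher in the trained leg, a trained-to-untrained ratio near 1.3.

With saturating ADP and substrates and adequate oxygen, flux scales with the amount of working respiratory machinery in the bundle. If each milligram contains 30% more mitochondria of the same quality, a control value of, say, 60 pmol O2/s/mg becomes about 78.

The carbocaine deserves a moment's thought, because local anaesthetics can inhibit or uncouple mitochondria at millimolar concentrations, and your stock is roughly 70 mM. To change the comparison, though, enough would have to reach the sampled fibres, keep acting during the assay and affect the legs differently. It is normally placed in the skin and down to the fascia, while you sample deeper. Any that reaches the tissue binds reversibly, and a few milligrams of fibres then pass through preservation solution, saponin, a wash and the chamber medium, each hundreds of times their volume. Very little will remain, and both legs receive the same procedure, so it should not shift the ratio.

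Average the duplicates for each leg and analyse the twelve pairs, reporting the mean ratio with its confidence interval. Individual ratios will scatter because of biopsy sampling and wet weighing. If you also normalize to a marker of mitochondrial content, such as citrate synthase activity, the difference should largely disappear, as expected for more mitochondria of unchanged quality.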